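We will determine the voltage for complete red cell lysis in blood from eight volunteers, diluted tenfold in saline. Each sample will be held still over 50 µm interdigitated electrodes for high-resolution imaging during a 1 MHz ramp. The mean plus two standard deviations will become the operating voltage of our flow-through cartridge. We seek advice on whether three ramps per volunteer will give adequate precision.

The replicate number depends on what each ramp measures, and these let the specimen choose its position in a nonuniform field. Specimens that slide into weak regions bias every repeat in the same direction, so averaging cannot help. Here negative dielectrophoresis will hold cells over the electrode centres, where they survive voltages that would clear a flowing sample. Your mean would be too high, and some ramps might end in thermal rupture or never reach an endpoint.

Define the threshold under continuous flow instead, as the lowest voltage at which cells enter but none leave or accumulate. Step down by 1 V, waiting several transit times and keeping the outlet well short of 50 °C. Cover speeds from 1–2 mm/s up to the cartridge's own, and use the scatter at that working speed to choose your replicate number.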